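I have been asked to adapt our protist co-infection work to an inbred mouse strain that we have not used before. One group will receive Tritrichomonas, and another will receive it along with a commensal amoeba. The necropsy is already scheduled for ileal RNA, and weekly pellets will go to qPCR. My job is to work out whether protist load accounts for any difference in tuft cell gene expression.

Pellets could mislead me. In C57BL/6J mice, simultaneous Entamoeba muris infection lowers cecal Tritrichomonas but not fecal copies, and tuft transcripts follow the cecum. I should check for that split in our strain.

I'll save cecal contents and feces at necropsy, run 18S qPCR on both, and plot each mouse's transcripts against each measure. Cecal succinate and ileal qPCR are poor substitutes. If feces track the cecum, including any group difference, I won't add animals just for cecal sampling. If they diverge, I'll interpret expression using cecal burden alone.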